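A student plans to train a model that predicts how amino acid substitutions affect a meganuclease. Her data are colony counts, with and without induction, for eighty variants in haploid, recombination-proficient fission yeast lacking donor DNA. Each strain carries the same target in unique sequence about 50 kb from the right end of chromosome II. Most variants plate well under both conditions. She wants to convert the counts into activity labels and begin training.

**Question 1. Can she label the variants that plate well as inactive?**

No. If the chromosome tip is dispensable, a cut cell can lose it and degrade inward for roughly 20 kb to a repeat. Recombination with another copy, oriented the same way relative to its telomere, provides a new end. The target is gone and nearly all cells can survive. Active and inactive variants would receive the same label, and the model would learn noise.

**Question 2. How can she tell whether this is happening?**

She should check for essential genes distal to the target. If there are none, she should search inward to the first essential gene for repeats shared with chromosome ends. Next she should pilot active and inactive enzymes, measuring cutting in the first hours by Southern blot or quantitative PCR across the site, normalized to an uncut locus. Efficient cutting with normal plating disqualifies survival. Before invoking weak cutting or target mutation, she should map several survivors by PCR over tens of kilobases inward and sequence the junctions. These checks matter because the rescue has been characterized at very few sites.

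**Question 3. How should she obtain usable labels?**

She should move the target to an internal site such as lys1, with essential genes on both sides and no nearby flanking direct repeats, and confirm that cutting kills. Survival is then induced divided by uninduced colony-forming units, divided by the same ratio for a no-site control. Lower survival means greater activity.

If the target must stay, she can add a distal marker, induce without selecting for it, recover colonies on noninducing medium, and replica-plate. The label is the fraction losing the marker above uninduced background. She must confirm loss by PCR to exclude silencing and validate this ranking against measured cutting. If strong variants saturate either assay, she should shorten or weaken induction.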